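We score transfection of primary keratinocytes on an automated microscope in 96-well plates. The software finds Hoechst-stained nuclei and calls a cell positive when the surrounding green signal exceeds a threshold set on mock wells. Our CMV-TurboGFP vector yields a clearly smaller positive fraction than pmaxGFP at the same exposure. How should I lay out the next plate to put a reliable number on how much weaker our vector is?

Build one more plasmid before plating: the pmaxGFP backbone carrying your exact TurboGFP insert and start context. An imaging threshold misses faint cells just as a cytometer gate does. Although closely related to the kit's GFP, TurboGFP can give dimmer cells and thus fewer positive calls at equal delivery, and extra wells cannot remove that bias.

Run all three plasmids at equimolar doses on several days. Dividing your vector's score by the new plasmid's gives the number you want. Dividing the new plasmid's score by pmaxGFP's checks the reporter penalty, whose size is poorly established.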